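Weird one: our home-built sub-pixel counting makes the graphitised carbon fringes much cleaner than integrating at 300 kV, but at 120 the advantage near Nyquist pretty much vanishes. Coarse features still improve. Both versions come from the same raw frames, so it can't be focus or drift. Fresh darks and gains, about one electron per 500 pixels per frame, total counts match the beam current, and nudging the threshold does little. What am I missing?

Most likely, your centroids no longer mark where the electrons entered. At 120 kV, more events are large, and their weak outlying charge, probably backscatter, pulls the centroid away. Counting still equalises each electron's weight, helping coarse features, but position errors erase the gain near Nyquist.

To check, split your existing events by size and elongation, then compare fringe signal-to-noise at equal counts. Compact events should win, so keep their centroids. For large events, add 1/N to each of their N pixels, which damps their high-frequency noise. Start with five or more pixels as large, and test both cutoff and rule, since sensors differ. If you need single points, use the brightest pixel for large events and downweight them at high frequencies. For more improvement, train a small network to predict entry points from simulated 120 kV tracks in your sensor, validating it with a knife edge and your fringes.

Failing that, raise the magnification until the fringes sit at or below half Nyquist.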